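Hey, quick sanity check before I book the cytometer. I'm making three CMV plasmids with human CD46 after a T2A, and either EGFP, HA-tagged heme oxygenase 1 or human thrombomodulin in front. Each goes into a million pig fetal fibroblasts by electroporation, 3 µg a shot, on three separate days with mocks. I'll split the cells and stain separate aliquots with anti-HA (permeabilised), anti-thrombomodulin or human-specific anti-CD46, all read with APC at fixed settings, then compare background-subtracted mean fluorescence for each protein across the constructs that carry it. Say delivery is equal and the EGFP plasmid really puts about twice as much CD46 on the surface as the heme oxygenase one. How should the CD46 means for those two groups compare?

Your APC signal reports how much antibody is bound to each cell, which for intact cells stained with anti-CD46 means accessible surface CD46. Antibody affinity could look like an expression difference if you compared the HA signal with the CD46 or thrombomodulin signal. Here, though, you are comparing the same CD46 with the same antibody at the same settings. The proline left by T2A goes with the signal peptide, so the mature epitope should be identical in both groups, and affinity and labelling cancel in the ratio.

I also considered what else could light up that channel. EGFP is essentially not excited by the red laser, and the biliverdin made by heme oxygenase is far too weakly fluorescent to rival an APC stain of a CMV-driven protein. The fibroblasts carry pig CD46, but your antibody is human-specific, and the stained mocks capture any residual binding along with autofluorescence. Because the stains are in separate aliquots, they cannot contribute to one another. If no human CD46 reached the surface, both groups would sit at about mock level.

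A real difference could be compressed if the antibody ran short or the brightest cells went off scale. That would have to remove half the EGFP group's signal to hide the effect, which is unlikely with a titrated antibody and the bright tail on scale.

So go ahead and book it. The background-subtracted CD46 mean for the EGFP plasmid should be about twice that for the heme oxygenase plasmid. Use arithmetic means over the same live, single-cell gate, since with equal delivery the untransfected cells dilute both means equally and leave the ratio at about 2:1.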